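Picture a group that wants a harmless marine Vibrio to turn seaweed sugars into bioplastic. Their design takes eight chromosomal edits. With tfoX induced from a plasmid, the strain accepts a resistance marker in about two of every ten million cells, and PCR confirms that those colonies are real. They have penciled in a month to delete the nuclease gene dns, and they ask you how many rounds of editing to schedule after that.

That schedule depends on a frequency they may be able to raise. DNA uptake needs a second regulator, QstR, which can stay scarce despite tfoX induction. Protecting the donor cannot supply missing uptake machinery. So, before deleting dns, swap in an inducible tfoX-qstR operon. Compare it with tfoX alone and empty vector, using equal DNA, and divide resistant colonies by viable cells. A weak strain may gain a hundredfold, although evidence is thin, so run replicates. Then measure co-transformation of an unselected edit under the best condition, and schedule from that.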